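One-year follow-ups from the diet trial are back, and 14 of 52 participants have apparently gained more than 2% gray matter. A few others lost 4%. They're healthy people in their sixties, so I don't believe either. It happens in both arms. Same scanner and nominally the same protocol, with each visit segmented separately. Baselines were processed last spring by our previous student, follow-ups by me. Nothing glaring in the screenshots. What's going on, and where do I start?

My best bet is that baselines and follow-ups were processed differently, most likely in brain extraction, bias correction, software version or how volumes were calculated. Operator is completely confounded with visit, and a little retained dura or clipped cortex can shift gray matter by several percent without looking wrong in screenshots.

Start with three gainers, three losers and two stable participants. Rerun their raw baselines through your exact pipeline and compare with the student's numbers. If the same scan gives different volumes, overlay the two brain masks and compare logs, then reprocess all 104 scans with one script.

If the baselines reproduce, the next suspect is ordinary measurement error from segmenting visits separately, which can reach a couple of percent in either direction. Inspect the raw pairs for motion, which tends to lower apparent gray matter, so a poor baseline looks like growth. Then check the headers for coil, scanner software, voxel size and distortion correction changes, and plot change against scan date. A step suggests a scanner change to include in your model.

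For the trial result, I'd use a longitudinal method regardless, such as FreeSurfer's longitudinal stream or CAT12, with quality exclusions made blind to arm. Expect average loss around half a percent a year. If gray matter stays too noisy, SIENA gives a robust measure of whole-brain change.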